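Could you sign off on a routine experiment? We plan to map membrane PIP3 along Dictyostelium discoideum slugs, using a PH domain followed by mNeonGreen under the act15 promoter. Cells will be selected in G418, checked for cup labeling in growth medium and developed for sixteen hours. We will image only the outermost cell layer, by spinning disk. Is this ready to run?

Scattering in thick tissue would be most people's worry, but staying at the surface largely avoids it. What stops me is that your quality check comes before a developmental transition and your measurement after it. Cells overhaul their protein content as they differentiate, and a sensor may be discarded along the way. Your amoebae could show perfect cups while the slugs stay almost dark, suggesting wrongly that few slug cells make PIP3.

Your design leaves mNeonGreen's own C-terminus free. Such constructs can work during growth and lose most of their signal in slugs, probably by degradation, although experience varies between labs.

Before running it, build PH-Achilles, which keeps your tag position and works with 488 nm excitation and a GFP filter. If the domain tolerates an N-terminal tag, also try mNeonGreen-linker-PH, though reversal is only known to help Lifeact. Compare these with your original under matched vector, promoter and settings, in growing cells and about ten slugs each. Proceed with one that stays bright and localizes correctly.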